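A growth inhibition assay is meant to tell you which vaccine raises better antibodies against a parasite. Yet two cohorts of rabbits given an identical vaccine can differ in antibody potency, for unknown reasons. The scatter within either cohort gives you no warning.

Chemists ranking weak binders by NMR meet something similar. They follow one proton's signal and fit a binding constant, but another proton on the same molecule can reverse the ranking, again without explanation. In both cases, the error bar omits whatever was chosen only once.

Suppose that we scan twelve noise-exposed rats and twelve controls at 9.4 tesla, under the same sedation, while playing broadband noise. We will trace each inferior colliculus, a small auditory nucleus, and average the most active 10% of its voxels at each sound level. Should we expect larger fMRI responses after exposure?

Our single choice is how to define the nucleus, and variation among rats can't reveal its influence. Tracing is our one cohort, our one proton. We may see an increase, and trust it too much. Unlike the vaccine tester, though, we can check without new animals.

In people with tinnitus, an increase found this way can disappear with a template outline and a fixed voxel set. The outline seems to matter most, and can affect patients more than controls. Nobody knows why, and in rats this is only a suspicion. So use both blind tracings and an atlas outline. Within each, select voxels per level, then once across all levels. Claim an increase only if its direction and rough size survive the change of outline.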